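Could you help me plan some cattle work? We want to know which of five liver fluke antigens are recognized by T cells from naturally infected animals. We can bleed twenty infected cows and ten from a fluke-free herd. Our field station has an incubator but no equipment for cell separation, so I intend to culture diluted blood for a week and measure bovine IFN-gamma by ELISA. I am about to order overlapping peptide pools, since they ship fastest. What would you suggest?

Change the order to recombinant proteins. A week-long response needs continued stimulation, and blood proteases probably clear short peptides too early. You could get blank wells from antigens your cows recognize.

The evidence comes from human blood and is preliminary and mixed, so check it in cattle first. Run a known antigen as both protein and peptides, overnight and for seven days, in both herds. If the peptides work only overnight, suspect the format.

For the screen, combine 100 µL of 10 µg/mL protein with 100 µL of blood diluted 1:5 in RPMI with glutamine, after piloting that well size. Request less than 20 EU/mg of endotoxin, which keeps exposure below 0.1 EU/mL. Add wells for medium, mitogen, the known protein and an unrelated protein prepared identically. Good mitogen results say nothing about antigen survival.

Harvest after seven days at 37°C in 5% CO₂. Subtract each cow's background and set cutoffs from the fluke-free herd.

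If you can only get peptides, culture overnight, accepting that you will mainly detect circulating effector cells.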